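An uncleavable receptor is meant to reveal whether signalling requires cleavage. Yet the domain swap that protects fly Robo1 leaves its relative Robo3 cleavable in cultured cells, for unknown reasons, and removes binding to a helper protein. Weak signalling could then be misread as a need for cleavage. An alteration's purpose does not limit what it breaks.

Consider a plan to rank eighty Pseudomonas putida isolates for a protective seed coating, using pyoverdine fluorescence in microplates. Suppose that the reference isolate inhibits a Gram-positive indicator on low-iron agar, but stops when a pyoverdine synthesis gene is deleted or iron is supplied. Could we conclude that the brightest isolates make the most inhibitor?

The ranking rests on a knockout, which may remove more than its advertised product. As the swap costs Robo3 its helper, the deletion may cost the bacterium another antimicrobial, perhaps one sharing its machinery. Iron silences the same pathway. Fluorescence might therefore select bright but feeble isolates and discard good ones.

These results would show dependence on the pathway without identifying the inhibitor. In at least one strain, pyoverdine explains little of the antagonism. Before ranking, test HPLC-checked pyoverdine on the original indicator and agar, at doses bracketing natural production, with solvent and iron-saturated controls. Compare production and activity from glucose minimal and casamino acids cultures on one assay agar. If realistic doses act weakly, or bright cultures are inactive, rank by inhibition itself.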